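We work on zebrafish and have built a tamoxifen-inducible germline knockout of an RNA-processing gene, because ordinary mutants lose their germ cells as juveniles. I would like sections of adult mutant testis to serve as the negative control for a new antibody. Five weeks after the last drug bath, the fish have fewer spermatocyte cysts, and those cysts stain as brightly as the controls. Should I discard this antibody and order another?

Keep it for now, because those spermatocytes may still have the gene. A cell can clear a protein in days without dividing. If spermatocytes need yours, the deleted ones may have died long ago, with only unrecombined precursors supplying new cysts. Even a perfect antibody would stain that tissue.

Treat another group and fix testes on the day the baths end, then at intervals of one or two days for about a week. Include treated fish without Cre. Identify spermatocytes with Sycp3, count them across comparable whole sections, and score the proportion without antibody signal. The count multiplied by that proportion tells you how many useful cells each date offers.

Take your validation material from the earliest date when most spermatocytes are unstained but their numbers remain near normal. Signal that disappears and then returns as the population shrinks points to escapers taking over.

This reasoning comes from limited mouse evidence, and fish meiosis is faster, so establish the timing yourself. If negative cells never appear, check recombination and protein persistence independently before judging specificity.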